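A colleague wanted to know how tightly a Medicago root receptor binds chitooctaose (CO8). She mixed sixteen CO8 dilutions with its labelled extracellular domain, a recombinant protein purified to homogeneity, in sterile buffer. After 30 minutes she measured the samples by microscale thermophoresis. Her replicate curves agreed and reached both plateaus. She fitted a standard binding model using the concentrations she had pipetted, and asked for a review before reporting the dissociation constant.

Check first what shared the tube with the CO8. Living roots supply chitinases that can eliminate about half of it in 10 minutes, which is why root sensitivity assays benefit from acetazolamide before and during treatment. Her tubes contained only a pure receptor domain and buffer, with no tissue or extract to supply those enzymes. The pipetted amounts therefore represent the total CO8 present, and an inhibitor would have nothing to protect against. Her analysis is appropriate, and she should report the dissociation constant with its uncertainty as planned.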